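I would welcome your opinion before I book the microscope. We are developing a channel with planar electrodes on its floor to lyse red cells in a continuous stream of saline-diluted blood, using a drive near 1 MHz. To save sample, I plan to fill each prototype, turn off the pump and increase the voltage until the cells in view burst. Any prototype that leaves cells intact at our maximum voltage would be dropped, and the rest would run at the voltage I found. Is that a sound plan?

The detail that matters is that you would test with the pump off, although the device will work with it on. In saline over planar electrodes near 1 MHz, stationary red cells can settle on the electrode centres and stay intact in a chip that visibly lyses flowing cells. You could therefore drop a good prototype.

The evidence for that static failure is only a passing observation. Negative dielectrophoresis probably pushes resting cells away from the strong fields at the electrode edges, although flow might instead help tear weakened membranes. Either way, testing under flow costs only a few short runs.

1. Pump at your intended speed for 10 seconds with the power off, and confirm that intact cells exit.
2. Apply the voltage while filming the inlet and outlet together at 30 frames per second. Widened sections make the cells easier to see.
3. Score clearing when moving cells vanish from the outlet while still entering the inlet. Allow up to about 20 seconds, since faster flow can take longer to clear.
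4. Follow outlet temperature with a calibrated sensor and stay well below 55 °C, where heat alone ruptures red cells. An uncooled chip can get there within a minute.
5. Switch off and confirm that cells reappear.
6. Let the chip cool, then repeat at other voltages and speeds. Faster flow needs more voltage, so record every voltage with its speed.

An empty outlet could also mean that cells are trapped upstream. If you need complete lysis, measure released haemoglobin or count effluent cells, including a power-off flush.

The static failure may not occur with your geometry. To see whether your shortcut would serve, compare lysis after about 20 seconds stopped and flowing, with fresh sample at the same voltage and starting temperature. For this round, keep or drop each prototype on its performance under flow.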